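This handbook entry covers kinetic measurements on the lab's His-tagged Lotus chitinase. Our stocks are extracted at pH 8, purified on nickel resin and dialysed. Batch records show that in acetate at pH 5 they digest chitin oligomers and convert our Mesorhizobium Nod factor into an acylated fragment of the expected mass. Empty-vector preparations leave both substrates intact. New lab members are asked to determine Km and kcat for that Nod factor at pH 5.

Use the standard preparation and buffer. A different workflow is warranted when a chitinase cuts chitin oligomers yet seems inert towards Nod factors. Such a negative should be retested with protein extracted at pH 7.5, promptly mixed with glycerol, neutralised and assayed fresh at pH 7. Our stocks already cleave the Nod factor, so there is no missing activity to recover.

1. Make three independent purifications by the usual route. Batches can differ substantially, and repeated reactions from one batch will not reveal that.
2. Quantify each against BSA on a gel and convert to molar concentration. Any error here passes directly into kcat.
3. Run a pilot time course in acetate at pH 5 and 37 °C. Choose an enzyme dose and time giving linear product formation and less than 25% conversion, so that measurements approximate initial rates.
4. Prepare 100 µL reactions spanning concentrations below and above the apparent Km. Hold DMSO constant so that solvent effects do not distort the curve.
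5. Include an identically handled empty-vector preparation, which would expose activity from host proteins.
6. Stop each reaction with an equal volume of n-butanol, which extracts the acylated compounds. Dry the upper layer and take it up in a little DMSO.
7. Resolve substrate and product on C18 in 35% acetonitrile with 40 mm-free, freshly prepared ammonium acetate at 40 mM. Check unfamiliar peaks by mass spectrometry, since retention time alone does not establish identity.
8. Fit v = Vmax[S]/(Km + [S]) for each batch and calculate kcat = Vmax/[E]. Separate fits preserve the variation between preparations.
9. Report means and standard deviations with the pH and temperature, because the constants describe these conditions and need not represent the enzyme's optimum.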